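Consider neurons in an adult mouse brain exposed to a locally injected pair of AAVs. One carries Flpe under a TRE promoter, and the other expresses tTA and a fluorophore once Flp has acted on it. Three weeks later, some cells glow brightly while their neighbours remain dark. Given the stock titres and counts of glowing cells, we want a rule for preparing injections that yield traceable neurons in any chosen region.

Suppose a cell receives D driver genomes and A amplifier genomes. As a rough model, let initiating recombinations occur at a rate kDA, where k reflects TRE leak and promoter activity. One event can start self-sustaining feedback, so the chance of labelling by time t is 1 − exp(−kDAt), or approximately kDAt when labelling is rare.

Two consequences follow. First, k and genome uptake belong to the cell type, so a universal driver dilution cannot give universal sparseness. With PHP.eB, practical driver:amplifier starting points are 1:10,000–1:1,000 in CA1, 1:300 in cortex and 1:30 in Purkinje cells.

Second, diluting the entire mixture lowers D and A together, making labelling collapse faster than the dilution suggests. Thus A should stay high, with amplifier stock forming about 60% of the injection, while D is adjusted through:

Ratio = (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume).

The model is only qualitative, and the Purkinje value is lightly tested. Bracket each starting point, count labelled cells among those expressing a co-injected constitutive marker, and retain the ratio that separates arbors near the injection's centre without relying on its crowded core.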